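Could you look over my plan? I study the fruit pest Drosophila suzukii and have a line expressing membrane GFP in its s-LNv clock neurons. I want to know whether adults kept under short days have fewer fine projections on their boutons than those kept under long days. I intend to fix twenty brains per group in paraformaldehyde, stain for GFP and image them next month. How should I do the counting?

Count in freshly dissected, unfixed brains. In D. melanogaster, fixation strips these boutons of their numerous thin filopodia while sparing overall shape, so it could erase your difference. Dissect each brain in saline, image native GFP immediately, and score filopodia per bouton blind. Match circadian phase, reporter dosage and incubator temperature, as both membrane GFP and temperature may affect remodelling.

The loss is not established for your species. To check, image the same terminals live and then fixed under both day lengths, and divide the fixed count by the live one.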